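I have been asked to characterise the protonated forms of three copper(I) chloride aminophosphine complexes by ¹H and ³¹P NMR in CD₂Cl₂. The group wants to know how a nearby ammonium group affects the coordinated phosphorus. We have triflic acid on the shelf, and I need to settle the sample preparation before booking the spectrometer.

I need the proton on nitrogen with copper still bound. In one aminophosphine silver chloride complex, triflic acid protonates phosphorus and removes the metal, while cold HCl protonates nitrogen and preserves the complex. Copper may differ, but that warrants a test.

I'll try 1 equiv of HCl at −70 °C, staying at −50 °C or colder. A P–H proton doublet near 500 Hz would reveal metal loss. Copper won't provide silver's diagnostic splitting, so I'll compare against acidified free ligand too. I'm booking one cold trial before committing all three complexes.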